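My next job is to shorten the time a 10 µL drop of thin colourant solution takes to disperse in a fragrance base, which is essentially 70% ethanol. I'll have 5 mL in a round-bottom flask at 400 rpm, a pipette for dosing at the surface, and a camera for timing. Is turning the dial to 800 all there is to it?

Mixing time in a flask like this depends on how far the drop falls as well as on stirring. Going to 800 rpm should buy me a factor of three to five, whereas a 3.5 cm fall should buy about five to eight without touching the dial. I shouldn't slow to 200 rpm, where that advantage vanishes. I'll clamp the pipette and time four drops at the surface and four from 3.5 cm. If the difference is lost in the scatter, I'll retry at 800 rpm. If the fall clearly wins, the pipette stays up.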